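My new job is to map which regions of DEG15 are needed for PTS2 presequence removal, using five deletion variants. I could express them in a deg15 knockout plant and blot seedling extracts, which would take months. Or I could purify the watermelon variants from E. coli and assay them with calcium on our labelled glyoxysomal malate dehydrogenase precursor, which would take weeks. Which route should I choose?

A deletion map works only if losing the function loses the signal. With a substrate that falls apart at the proper site under almost any attack, a variant could lose recognition entirely and still score well.

Our precursor carries that risk in vitro, where unrelated proteases and nonspecific DEG15 both generate its mature form. I might label a region dispensable when it is essential for specificity.

So that band wouldn't demonstrate native processing. I'd need both thiolase and citrate synthase precursors processed, and even full-length bacterial enzyme may manage neither, with calcium and calmodulin present. I'll take the plant route, where malate dehydrogenase maturation does depend on DEG15. I'll retain each variant's peroxisomal targeting signal, include full-length DEG15, and blot for precursor and mature thiolase and malate dehydrogenase. Before calling any variant inactive, I'll confirm that its protein accumulates.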